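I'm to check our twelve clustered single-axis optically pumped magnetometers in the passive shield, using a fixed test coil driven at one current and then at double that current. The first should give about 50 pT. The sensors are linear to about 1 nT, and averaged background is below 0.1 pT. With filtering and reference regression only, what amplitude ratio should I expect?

Saturation comes to mind first, but 100 pT is well within range. I do notice that I'm keeping the whole signal along with whatever noise resembles it, which is a poor bargain when that noise limits the measurement. For faint brain responses, homogeneous field correction can halve amplitudes and still improve the signal-to-noise ratio.

It might improve that ratio here too, but could it change my answer? Both currents produce the same spatial pattern, so a fixed linear projection would scale them equally. The background is already at most 0.2% of the smaller signal, so removing it would hardly register. I expect a ratio of two, and I'll run the check as planned.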